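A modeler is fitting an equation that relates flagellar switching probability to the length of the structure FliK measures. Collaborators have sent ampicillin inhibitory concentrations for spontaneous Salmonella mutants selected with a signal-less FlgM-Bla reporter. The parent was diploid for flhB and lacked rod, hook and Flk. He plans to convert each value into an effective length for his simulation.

Request a fliP knockout of each mutant, plus secY and fliPQR sequences, before fitting anything. Resistance reflects Sec export plus flagellar export, and the knockout leaves only Sec. Exclude strains that stay resistant. With flhB mutations masked, secY (prl) mutants exporting unmodified reporter may cost you half the dataset, a loose estimate the knockouts will settle.

In the remainder, switching probably tracks FliK transit time, roughly distance divided by speed. A partly defective pore could lower speed with no structure present, so assign pore mutants no length, even when they require FliK.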